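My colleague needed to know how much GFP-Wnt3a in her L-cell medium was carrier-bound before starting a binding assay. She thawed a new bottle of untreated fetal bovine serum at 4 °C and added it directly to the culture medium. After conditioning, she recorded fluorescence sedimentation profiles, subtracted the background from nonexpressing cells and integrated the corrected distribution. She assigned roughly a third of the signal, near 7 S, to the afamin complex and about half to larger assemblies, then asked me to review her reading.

Her reading stands, and she can start the binding assay. The afamin share would be misleadingly low if the serum had been inactivated at 56 °C, which impairs complex formation and leaves mostly high-molecular-weight Wnt3a. Her untreated serum went from a cold thaw straight into culture, so there is no heat damage to investigate and no reason to add afamin. Large assemblies normally account for about half the signal with intact carrier, and they appear to remain active. She should report the area fractions as she calculated them.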